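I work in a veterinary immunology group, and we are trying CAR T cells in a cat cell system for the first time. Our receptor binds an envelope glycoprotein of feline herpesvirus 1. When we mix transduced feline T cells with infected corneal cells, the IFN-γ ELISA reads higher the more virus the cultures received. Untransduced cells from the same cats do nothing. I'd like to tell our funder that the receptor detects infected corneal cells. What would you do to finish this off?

Your cultures contain two possible triggers, infected cells and the virions they shed. Both can carry the glycoprotein and both increase with dose, so the ELISA cannot separate them. I can't say whether particles activate your feline cells, but you can find out overnight.

The essential experiment has no corneal cells in it. Expose 50,000 T cells to purified virus at 0.5–8 infectious units per cell, alongside virus-free wells, and assay the medium after 24 hours. Treat untransduced and irrelevant-CAR cells identically, and include a positive stimulus validated for cats. Secretion from your CAR alone points to particle recognition.

Then count viral genomes in infected-culture medium by qPCR at each dose. If equivalent amounts of purified virus give similar IFN-γ, particles could explain your result. Subtraction won't isolate the cells' contribution, because the responses may not sum.

Finally, show the glycoprotein on unpermeabilised corneal cells and demonstrate their specific lysis. Those findings would justify your statement. Without them, tell the funder that the receptor responds to infected cells, free virus or both.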